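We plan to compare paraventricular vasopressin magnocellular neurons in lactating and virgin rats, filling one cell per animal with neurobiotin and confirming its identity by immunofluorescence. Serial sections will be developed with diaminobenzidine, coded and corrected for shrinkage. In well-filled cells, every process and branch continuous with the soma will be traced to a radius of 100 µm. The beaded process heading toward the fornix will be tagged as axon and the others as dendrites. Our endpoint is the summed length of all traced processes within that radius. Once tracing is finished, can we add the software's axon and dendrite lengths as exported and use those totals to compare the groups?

The main thing that could go wrong with the separate exports is the assignment of processes. In magnocellular neurons the axon often arises from a proximal dendrite, and dendrites can themselves be beaded, so your rule may sometimes tag the wrong process or put the transition in the wrong place. If lactation alters dendritic shape, those errors could even differ between groups.

Your endpoint, though, includes every process continuous with the soma within 100 µm. If 60 µm of dendrite is tagged as axon, the axon figure rises by 60 µm, the dendrite figure falls by 60 µm, and the sum is unchanged. The tag would matter if it determined which branches were traced or how far they were followed, but you apply the same rule to both classes. An axon arising from a dendrite causes no double counting either, because ordinary length exports count each traced segment once under its assigned type.

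Errors that change the amount traced would carry into the total, but your design addresses the likely ones. Incomplete filling mostly affects distal processes, and you are measuring close to the soma in well-filled cells. Serial sections let you follow branches out of the plane, shrinkage is corrected, and coding keeps knowledge of the group from influencing decisions about faint branches. With one identified cell per rat, each total is also an independent observation.

So yes, add the exported lengths and compare the groups as planned. Confusing axon with dendrite poses no risk to your measure of total process length within 100 µm.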